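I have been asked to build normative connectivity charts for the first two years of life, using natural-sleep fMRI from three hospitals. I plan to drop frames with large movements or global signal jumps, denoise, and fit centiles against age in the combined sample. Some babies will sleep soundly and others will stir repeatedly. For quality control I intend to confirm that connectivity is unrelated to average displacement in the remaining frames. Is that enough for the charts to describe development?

A baby stirs, those frames get cut, and what remains may look as still as a sound sleeper's scan. My motion average omits everything I cut. In human resting scans processed with CONN, connectivity can pass against that average yet vary with frame loss. Heavily cut scans may give noisier or biased estimates, or a couple of unusual individuals may drive the correlations in a small sample. Sleeping infants could behave differently, so I need to look.

After denoising, I will correlate every connection across babies with mean motion, frames scrubbed and proportion retained. Shuffling babies gives a null distribution for each, and I will aim for the customary overlap of more than 95% with the observed one. I need this for each hospital and for the combined sample, which can fail even when all the hospitals pass.

Corrupted images and failed normalisations go out, along with retained proportions below the whole dataset's Q1 − 3 × IQR. Then I will rerun all three checks and fix the sample before fitting any centiles.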